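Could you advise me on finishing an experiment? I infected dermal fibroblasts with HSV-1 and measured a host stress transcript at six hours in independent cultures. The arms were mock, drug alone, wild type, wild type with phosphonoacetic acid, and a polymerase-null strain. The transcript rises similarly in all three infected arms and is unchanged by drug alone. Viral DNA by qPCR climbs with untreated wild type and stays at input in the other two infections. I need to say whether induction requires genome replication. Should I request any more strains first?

You can write this up with the strains you have. Polymerase blocks become hard to interpret when they abolish a response, because they lower total viral RNA as well as stopping replication. That is when you would need an abundantly transcribing, nonreplicating virus such as an ICP4 mutant, along with spike-in measurements of viral RNA.

Your transcript still rises under both blocks, and your qPCR shows that the blocks worked. Whatever viral RNA was lost, there is no missing response to explain, so the ordinary reading holds.

Plot the host transcript for each independent culture, comparing the treated infection with drug alone and the other infections with mock. Give the fold changes with confidence intervals. Put genome copies relative to input in the adjacent panel so that readers can see the absence of amplification.

Then state that induction does not require viral genome replication in these fibroblasts at six hours. Whether entry or viral gene expression triggers it is a separate question, which this conclusion does not depend on.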